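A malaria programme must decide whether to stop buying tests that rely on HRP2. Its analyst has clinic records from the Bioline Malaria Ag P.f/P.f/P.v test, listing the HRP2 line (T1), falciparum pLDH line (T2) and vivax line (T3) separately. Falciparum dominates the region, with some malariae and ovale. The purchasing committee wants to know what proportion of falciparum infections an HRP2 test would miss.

Suppose F falciparum infections are detectable, and a fraction d show only T2. They contribute dF results. Through cross-reaction, most of the M malariae and O ovale infections apparently give the same pattern, adding roughly 0.86M + 0.8O. Falciparum's share is therefore

dF / (dF + 0.86M + 0.8O).

When d is small, even uncommon species can dominate this denominator. Hence code T2 alone as "malaria positive, species unresolved", never provisionally as falciparum, and base purchasing on PCR-confirmed falciparum. The coefficients are tentative and findings vary between laboratories, so check them against local PCR results.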